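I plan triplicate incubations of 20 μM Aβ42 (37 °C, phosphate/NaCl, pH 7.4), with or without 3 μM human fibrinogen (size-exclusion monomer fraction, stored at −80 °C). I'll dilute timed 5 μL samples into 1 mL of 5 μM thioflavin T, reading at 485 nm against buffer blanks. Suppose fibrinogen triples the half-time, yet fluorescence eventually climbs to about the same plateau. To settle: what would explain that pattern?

An Aβ42 molecule in your tube has about one fibrinogen for every seven peptides around it. One-to-one binding would remove only 15% of the monomer, too little to readily triple the half-time. Early oligomers and fibril ends, however, are scarce and heavily outnumbered by fibrinogen. They can be intercepted until enough escape and multiply to consume the remaining peptide.

Could the late signal come from fibrinogen aggregates binding the dye? Fibrinogen outweighs the peptide about elevenfold, but it starts as purified monomer and sits well below its unfolding temperature. Aggregates from thawing would show at time zero, while later ones would have to match the Aβ42 plateau by coincidence. That is unlikely, and a fibrinogen-only incubation would check it.

At sampling, the roughly 200-fold dilution may release loosely bound peptide, but at 100 nM it will not form appreciable fibrils during a prompt reading, and existing fibrils will persist.

The likeliest explanation is that fibrinogen slows nucleation or growth without appreciably changing the final amount of thioflavin-positive fibril. It need not degrade or wear out, because reversible binding delays assembly while stable fibrils still win eventually. These curves alone won't identify which step it slows.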